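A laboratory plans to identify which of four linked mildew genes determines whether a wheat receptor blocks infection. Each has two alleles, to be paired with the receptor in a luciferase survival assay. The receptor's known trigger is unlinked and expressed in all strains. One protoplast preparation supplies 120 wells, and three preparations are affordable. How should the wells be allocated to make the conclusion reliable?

Model answer. The design examines candidates only in unstimulated cells. Replication cannot reveal a function that the conditions never call upon. Yeast making very few fat droplets, for instance, barely show the loss of an assembly protein until warmth raises production, probably partly by supplying more fat.

Here the demand would come from the trigger. Without it, a gene that restrains cell death gives a precise, repeatable negative and is wrongly excluded.

Because the trigger is conserved, the mapped gene may be a suppressor, so wells must cover rescue as well as recognition. Test eight alleles and a neutral construct in four backgrounds: receptor, receptor plus trigger, trigger only, and neither. These 36 conditions in triplicate take 108 wells. Run the full set in every preparation, with trigger dose and total DNA fixed. Compare within preparations, seeking reduced death with only the colonising allele and no change in baseline.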